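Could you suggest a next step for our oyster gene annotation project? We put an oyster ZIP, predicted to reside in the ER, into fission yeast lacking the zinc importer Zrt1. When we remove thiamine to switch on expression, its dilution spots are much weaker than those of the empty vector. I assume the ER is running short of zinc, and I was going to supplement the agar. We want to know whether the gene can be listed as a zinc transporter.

Weak spots like these can arise when a ZIP releases organellar zinc and the cytosol receives more than it tolerates. A missing importer does not rule that out, and the ER can lose zinc without that loss limiting growth.

I would therefore begin by taking zinc away. Your supplement might make growth worse, and you could not tell transport from two unrelated stresses.

1. Prepare thiamine-free plates with and without TPEN, a chelator that reaches the cell interior. EDTA acts mainly outside.
2. Try 20 µM, and reduce it if the vector strain suffers.
3. Spot both strains at matched densities, and ask whether the oyster strain grows better with TPEN than without it. Merely catching up with an inhibited control does not count.

If it recovers, annotate the result as consistent with zinc transport into the cytosol. Recovery on your supplemented agar would favor ER depletion instead. This reasoning rests on one transporter in budding yeast, and TPEN binds other metals too, so check it in your host with zinc add-back and a transport-dead mutant.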